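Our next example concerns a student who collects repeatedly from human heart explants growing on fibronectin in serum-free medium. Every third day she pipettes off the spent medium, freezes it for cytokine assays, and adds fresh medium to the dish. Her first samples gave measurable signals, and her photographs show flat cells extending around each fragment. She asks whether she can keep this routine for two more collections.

She can. You may remember that repeated collection from serum-free explants can fail when the cells are lifted with TrypLE. The enzyme probably removes fibronectin along with the outgrowth, so the next cells struggle to attach unless you reapply it at 10 µg/mL. But look at what this student collects. She takes only the liquid, and no harvesting enzyme ever reaches the dish. That reason for recoating is absent, so she should carry on sampling and feeding as she planned.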